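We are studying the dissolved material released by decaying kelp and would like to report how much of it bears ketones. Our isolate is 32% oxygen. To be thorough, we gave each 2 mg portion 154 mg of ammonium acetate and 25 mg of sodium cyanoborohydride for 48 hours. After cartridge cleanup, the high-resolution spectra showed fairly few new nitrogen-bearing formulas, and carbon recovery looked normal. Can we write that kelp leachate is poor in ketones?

Sparse labeling like this can arise from few ketones, too little reagent or too much reagent. Your portions contain 0.04 mmol of oxygen (2 × 0.32 / 16), making your ammonium/hydride dose about 50/10 equivalents. At that level, amination can yield only around half the signal obtainable with a fifth as much. Normal carbon recovery does not exclude this. The effect is unexplained and its position for kelp is uncertain, so check before concluding anything.

Repeat your current condition beside 31 mg of acetate with 5 mg of cyanoborohydride, a fifth of those amounts, and no reagents, all in replicate. Use 1 mL of water-free methanol under argon, delay the hydride by 30 minutes, and stir for 48 hours. Do the pH 2 workup in a hood, since it can liberate hydrogen cyanide.

Look for the treatment where extracted nitrogen and nitrogen-bearing intensity are both highest, and count 1.0316 Da shifts there relative to controls. Longer stirring converts more, though you will lose carbon. Even then, your figure is a rough minimum and may include aldehydes.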